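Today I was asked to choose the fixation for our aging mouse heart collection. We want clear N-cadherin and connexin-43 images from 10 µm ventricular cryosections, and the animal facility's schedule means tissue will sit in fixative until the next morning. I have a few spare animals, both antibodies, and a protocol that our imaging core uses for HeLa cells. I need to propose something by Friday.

I see that the core's recipe combines glyoxal, ethanol and acetic acid. Copying it is tempting, but success on coverslips says little about myocardium. There, acid can wipe out glyoxal's advantage at the discs, and ethanol is unlikely to help.

My default will therefore be just 3% glyoxal, made from 4.5 mL of 40% stock and 55.5 mL PBS. I'll write down the pH, since it is unclear whether acidity or acetate does the harm.

I'll run PBS and then fixative through the left ventricle and keep the hearts immersed at 4°C until morning. Washing comes next, then successive nights in 15% and 30% sucrose. Sections get an hour in PBS containing 0.5% Triton X-100 and 0.2% Tween-20 before blocking.

With so little evidence behind this, I want my own peak-to-valley measurements. The spare animals will cover my default, each additive separately, and paraformaldehyde for 15 minutes and overnight. Omitting the short control would flatter glyoxal. I also expect connexin-43 to lie next to N-cadherin, without complete overlap.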